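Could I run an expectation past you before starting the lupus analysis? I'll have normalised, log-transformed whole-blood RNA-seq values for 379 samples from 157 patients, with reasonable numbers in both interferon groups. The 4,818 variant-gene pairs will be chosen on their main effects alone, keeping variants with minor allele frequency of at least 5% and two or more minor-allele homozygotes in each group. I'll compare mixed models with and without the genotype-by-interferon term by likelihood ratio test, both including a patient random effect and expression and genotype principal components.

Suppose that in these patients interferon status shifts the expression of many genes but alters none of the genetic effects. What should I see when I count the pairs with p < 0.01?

Under this supposition, every interaction null is true. Shifts in average expression are absorbed by the interferon main effect, which must appear in both models, and by the principal components. A calibrated test then gives p < 0.01 for 1% of pairs.

One concern is that rare genotypes, skewed values or unequal variances could inflate the statistics. Two minor-allele homozygotes in a group is thin support, and an outlier there could produce a small p-value. However, an additive slope also draws on heterozygotes, of whom about 15 are expected among 157 patients even at 5% frequency, and most variants will be commoner. Log transformation limits skew, reasonably sized groups limit the effect of unequal variances, and the random effect handles repeated sampling. Fitting a few dozen covariates to 379 samples can make the likelihood ratio test slightly liberal, perhaps adding ten or twenty hits as a rough estimate. Producing hundreds would require a severalfold error across the whole set, which these conditions make unlikely.

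Selecting the pairs from the same data might also seem to introduce bias. Selection uses the average genetic effect, though, which is approximately independent of the difference between group slopes under the null. It exaggerates the selected main effects without materially favouring interactions.

The expected count is therefore about 48, from 4,818 × 0.01. For independent tests the standard deviation is about 7, giving a range of roughly 35 to 62, with correlation between genes widening it somewhat and small-sample effects possibly nudging it upward. The p-value histogram should be nearly flat, and few pairs, most likely none, should survive 5% FDR. Both models should be fitted by maximum likelihood rather than REML, because their fixed effects differ.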